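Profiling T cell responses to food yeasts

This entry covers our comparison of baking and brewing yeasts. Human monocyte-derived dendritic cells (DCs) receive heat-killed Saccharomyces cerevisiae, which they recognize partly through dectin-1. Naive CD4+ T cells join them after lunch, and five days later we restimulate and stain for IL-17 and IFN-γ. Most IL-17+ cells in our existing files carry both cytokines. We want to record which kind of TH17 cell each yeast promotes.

Such profiles can arise when T cells meet DCs too early. Dectin-1 triggers IFN-β, which induces integrin β8 protein over roughly 8 to 16 h. Only then can αvβ8 and MMP14 release the active TGF-β that restrains IFN-γ. Five days together do not undo an early start.

1. **Prime DCs for both 3 h and 48 h**, with unstimulated controls from the same donors. This matters most, because timing can reverse the phenotype in every donor alike. Co-culture 1:1 with naive T cells for five days, then restimulate.
2. Follow active TGF-β with reporter cells at several times, including T cell addition, to see whether priming is long enough. ELISA after acid treatment measures total TGF-β and misses activation.
3. Give short-primed co-cultures 20 ng/ml active TGF-β1. If it was the missing signal, co-producers should become a minority.
4. Give long-primed co-cultures 5 µg/ml blocking antibody against TGF-β receptor II. A rebound shows that TGF-β was restraining IFN-γ. Expect less movement if you use memory cells.
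5. Report total IL-17+ frequency and double-positive cells divided by all IL-17+ cells, since the fraction can shift alone.
6. Sort IL-17+ cells to corroborate the staining. Compare IL10, MAF and PTGDS (non-pathogenic) with IFNG, TBX21, IL1R1 and CXCL3 (pathogenic). GM-CSF separates them less well, and markers cannot prove pathogenicity in vivo.
7. If co-producers still dominate after 48 h priming, check type I interferon. Blocked signaling and excess IFN-β both prevent TGF-β activation, and excess also reduces IL-17+ frequency.
8. Attach the priming time to every conclusion, because a 3 h result alone cannot characterize a yeast.

The evidence is limited to one laboratory, few donors, and monocyte-derived DCs given curdlan or killed Candida albicans. Treat 48 h as a starting point, and use step 2 to check it for these yeasts.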